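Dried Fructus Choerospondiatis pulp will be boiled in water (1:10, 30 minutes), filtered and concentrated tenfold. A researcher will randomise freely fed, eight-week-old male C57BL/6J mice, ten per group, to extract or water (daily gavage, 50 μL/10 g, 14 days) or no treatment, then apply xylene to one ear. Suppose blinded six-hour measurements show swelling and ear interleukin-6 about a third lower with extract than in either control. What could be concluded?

Your dose works out at 5 mL/kg, or roughly 5 g of dried pulp per kilogram daily, which is a substantial dose in an ordinary gavage volume. Handling stress can suppress inflammation, but the water group receives the same handling, and the extract outperforms both controls.

A concentrated, acidic, tannin-rich fruit extract could also irritate the gut or reduce feeding, raising corticosterone and dampening the ear response indirectly. To explain a one-third reduction, that would probably require appreciable distress or food restriction. This is unlikely with a small volume of an edible fruit preparation in freely fed mice, and routine body weights would reveal a large effect.

Xylene swelling also peaks well before six hours, so you are measuring its later phase. All groups share that timing, and lower interleukin-6 supports the swelling result, although one time point cannot separate a smaller peak from faster resolution.

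Provided the differences exceed the animal-to-animal scatter, you could conclude that fourteen days of oral pretreatment with this extract reduces acute xylene-induced ear inflammation at six hours in male C57BL/6J mice. The active constituents, whether interleukin-6 mediates the effect, and efficacy against established inflammation would remain open.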